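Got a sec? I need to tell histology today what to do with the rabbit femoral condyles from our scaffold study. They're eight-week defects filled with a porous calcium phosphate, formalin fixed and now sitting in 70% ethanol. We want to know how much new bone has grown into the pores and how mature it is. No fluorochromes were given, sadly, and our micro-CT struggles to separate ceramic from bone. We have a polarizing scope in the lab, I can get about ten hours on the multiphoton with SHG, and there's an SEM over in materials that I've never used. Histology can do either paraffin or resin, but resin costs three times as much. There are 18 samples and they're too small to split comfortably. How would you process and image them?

Ask for resin on all 18, undecalcified in MMA, and make backscattered electron imaging on the SEM your main measurement. It usually separates ceramic, bone and empty pore by gray level and texture, and shows maturity because younger, less mineralized bone is darker. Paraffin requires decalcification, which removes both the ceramic and that mineral information.

Tell histology today to keep them in 70% ethanol until processing and to mark the request "do not decalcify." Have them infiltrate thoroughly with vacuum, allowing a few weeks for processing, then saw through each defect center in the same anatomical plane. Ask for one or two ground sections at 30 to 50 µm, initially unstained, and the facing block surface polished to 1 µm.

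Ask the SEM operator for carbon coating and backscatter at about 20 kV, tiling the whole defect at 1 to 2 µm per pixel. Keep beam current and working distance fixed, and calibrate against carbon and aluminum each session. Try one block first to check that the ceramic doesn't saturate. Report bone area as a fraction of available pore area, in outer and central zones, plus residual ceramic and new bone gray level relative to host bone.

Use your polarizing scope to score woven versus lamellar bone, ideally with circular polarization, then stain with toluidine blue for osteoid, cells and fibrous tissue. SHG is optional here. I'd spend those hours on two or three representative samples per group, before staining, to show collagen organization inside the pores.

If the SEM falls through, point counting on the stained ground sections gives a sound ingrowth measurement. If resin is truly unaffordable, decalcify all 18 in 10 to 14% neutral EDTA for several weeks and use paraffin with H&E and picrosirius red. You'll still get bone area and woven versus lamellar structure, but pore boundaries will be less reliable.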